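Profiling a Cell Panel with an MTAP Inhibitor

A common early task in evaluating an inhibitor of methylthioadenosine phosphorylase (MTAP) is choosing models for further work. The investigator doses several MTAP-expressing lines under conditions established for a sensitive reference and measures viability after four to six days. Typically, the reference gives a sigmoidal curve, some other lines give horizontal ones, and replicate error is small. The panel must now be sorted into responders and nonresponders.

Extend treatment to at least 12 days, with added methylthioadenosine (MTA), before classifying any line as a nonresponder. Horizontal curves at six days can give way to nanomolar potency by twelve. Inhibition is thought to work partly through MTA accumulation, which some cells may temporarily buffer by increasing MTAP. Neither precision nor a successful reference reveals this lag.

Titrate the inhibitor widely from about 1 nM in 0, 10 and 20 µM MTA, each with its own inhibitor-free control. Supplementation matters because cellular MTA escapes into the medium. Supply fresh medium and compounds every 48 hours. At four-day intervals, count an aliquot and expand the remainder to prevent crowding.

For each reading, calculate R = treated viable count / matched MTA-only viable count, with both adjusted for cells removed. The absolute IC50 lies at R = 0.5 and is always quoted with exposure time and MTA level. Repeat erratic readings, and continue until the estimate settles. Only a persistently horizontal curve justifies exclusion.

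The 12-day guideline rests on limited prostate data and must be checked in other models. MTAP-deleted cells lack the target and fall outside this procedure.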